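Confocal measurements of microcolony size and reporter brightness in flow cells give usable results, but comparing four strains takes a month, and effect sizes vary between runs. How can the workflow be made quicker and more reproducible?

The biggest gain is to run all four strains side by side in every experiment, so that day-to-day variation largely cancels. Use two channels per strain in randomized positions and do three independent runs, which should take about two weeks if the biofilms need three days or less. Compare each strain with the reference within its run, and count runs as your replicates.

Next, standardize the start, because small differences in seeding become large differences in microcolony size. Inoculate exponential cultures at a fixed OD, around 0.05, allow an hour without flow, and image initial coverage. Hold temperature steady, measure each channel's flow, and fit bubble traps. A second sterile set of tubing and flow cells cuts turnaround.

To shorten imaging, use your existing data to choose the one or two most informative times. Automate six to eight preset fields per channel, away from the inlet and walls, with a 20x or 40x objective and 1 to 2 micron steps. Keep settings fixed, image a dye standard each session, and normalize the reporter to a constitutive marker. Batch the analysis in BiofilmQ or COMSTAT with one thresholding rule. A strongly induced reporter may itself alter clustering and skew both measurements, so check once that your brightest strain forms similar microcolonies with only the constitutive marker.

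If confocal time is the bottleneck, widefield imaging works well for thin microcolonies. If flow isn't essential to the phenotype, screen in glass-bottom 96-well plates and save flow cells for confirmation.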